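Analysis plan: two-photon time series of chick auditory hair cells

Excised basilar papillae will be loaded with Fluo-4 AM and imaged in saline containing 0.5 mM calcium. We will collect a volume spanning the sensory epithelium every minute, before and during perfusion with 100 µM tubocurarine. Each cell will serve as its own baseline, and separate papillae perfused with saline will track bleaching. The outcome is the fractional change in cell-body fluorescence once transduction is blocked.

The natural first choice is to follow the brightest plane, just beneath the bundle. However, dye there appears to be trapped in organelles and keeps glowing when transduction stops. Dividing by each cell's baseline does not remove it, and if half the signal is trapped, a true halving looks like a drop of only a quarter.

We will therefore reslice each volume lengthwise and measure from the soma's midpoint to just inside its base, staying below all apical puncta. The same region will supply the baseline and drug readings, with identical placement rules for saline controls.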